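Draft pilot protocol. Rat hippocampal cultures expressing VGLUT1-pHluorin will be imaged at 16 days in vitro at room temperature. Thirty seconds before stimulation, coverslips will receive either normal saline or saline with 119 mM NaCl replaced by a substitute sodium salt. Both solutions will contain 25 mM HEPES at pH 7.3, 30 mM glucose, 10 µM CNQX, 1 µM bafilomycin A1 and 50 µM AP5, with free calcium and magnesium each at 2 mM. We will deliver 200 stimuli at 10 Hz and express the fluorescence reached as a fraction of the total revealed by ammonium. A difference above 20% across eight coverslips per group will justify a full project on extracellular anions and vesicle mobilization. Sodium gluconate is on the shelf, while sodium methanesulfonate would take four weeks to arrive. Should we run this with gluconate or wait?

My first worry with gluconate is that it binds calcium, which could reduce release and mimic an anion effect. But the protocol specifies free calcium and magnesium at 2 mM in both solutions, so binding is already compensated. That removes the main reason to prefer methanesulfonate.

Could low chloride distort the reporter? Chloride influences vesicle acidification, but bafilomycin blocks reacidification in both groups, so I am essentially counting vesicles that have fused at least once. Thirty seconds leaves little time for resting vesicles to change, external pH is buffered, and ammonium normalizes for expression. None of that argues for waiting.

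Then I need 200 stimuli to mean the same number of spikes in both groups. CNQX and AP5 ordinarily ensure that by stopping recurrent excitation, but they suffice only because GABA is inhibitory in mature cultures in normal saline. Here I am removing 119 mM chloride and leaving GABA-A receptors unblocked. Assuming roughly 10 mM remains outside and a typical 10 mM is inside, the chloride reversal potential initially moves to around 0 mV. Internal chloride will fall, but I cannot count on it having equilibrated in thirty seconds. Field stimulation drives interneurons directly, so their GABA could trigger extra spikes or cause depolarization block. Either might shift the signal by more than 20% without any direct anion effect on mobilization.

That is a risk rather than a prediction, but methanesulfonate would share it, because it comes from removing chloride. Four weeks of waiting would not fix it, whereas an antagonist would.

I am fairly confident in running now with gluconate, adding a GABA-A blocker such as 10 µM gabazine to both solutions.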